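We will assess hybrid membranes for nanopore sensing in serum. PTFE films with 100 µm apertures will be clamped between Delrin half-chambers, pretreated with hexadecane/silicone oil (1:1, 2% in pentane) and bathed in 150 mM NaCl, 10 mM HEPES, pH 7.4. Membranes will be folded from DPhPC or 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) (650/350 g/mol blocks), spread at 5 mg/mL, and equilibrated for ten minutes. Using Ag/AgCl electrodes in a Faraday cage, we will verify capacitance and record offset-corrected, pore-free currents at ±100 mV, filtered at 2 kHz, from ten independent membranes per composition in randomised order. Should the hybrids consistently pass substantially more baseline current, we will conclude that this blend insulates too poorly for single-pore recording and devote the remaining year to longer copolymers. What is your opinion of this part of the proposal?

I am asking myself where the extra current would actually flow, because the electrodes measure the bilayer, its oily rim and the chamber seal in parallel. Only a leak through the bilayer would condemn the blend.

The electrodes and buffer give me little concern. Chloride at 150 mM supports Ag/AgCl electrodes well, offsets are corrected, and neither HEPES nor sodium chloride should disrupt these neutral amphiphiles. Pentane is volatile enough that ten minutes should remove most of it. The copolymer could help water creep along the clamped PTFE, but that seems less likely in a tight chamber, particularly as the much longer path would limit conduction.

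The pretreatment is harder to dismiss. Hexadecane and silicone oil remain after the pentane evaporates, forming the annulus that seals the membrane to the aperture. A mixture that suits DPhPC need not suit polybutadiene. Hexadecane can swell that block and may draw such a short copolymer into the rim, while silicone oil mixes poorly with it. Together they could cause uneven wetting, demixing or defects lined with hydrated poly(ethylene oxide). Any resulting leak would affect only the hybrids and recur in all ten, looking just like an intrinsic property. The lipid control could not expose it, and capacitance could appear normal because a tiny conductive defect barely changes membrane area. Short blocks might really insulate poorly, but these contain roughly twelve butadiene units, which should be enough to form a continuous hydrophobic core alongside DPhPC.

I would keep the comparison with one addition: before abandoning the blend, repeat both compositions on fresh films with silicone-free pretreatments, such as hexadecane alone and squalene alone. If the excess current disappears at comparable capacitance, the oil was probably responsible. If it persists and would obscure your intended pore signal, longer copolymers become a reasonable investment. I am unsure whether the oil will cause leakage, but fairly confident that this design risks redirecting a year's work without distinguishing the two explanations.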